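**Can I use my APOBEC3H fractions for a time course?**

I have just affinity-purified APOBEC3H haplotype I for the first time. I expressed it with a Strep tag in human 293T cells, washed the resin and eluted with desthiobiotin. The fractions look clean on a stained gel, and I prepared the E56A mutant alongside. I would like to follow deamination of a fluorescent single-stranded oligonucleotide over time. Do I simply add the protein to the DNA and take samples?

**Best answer:** Yes. The preparation to worry about is GST-tagged haplotype I from insect cells, which can lose all detectable activity coming off glutathione resin and should be tested on freshly washed beads. Yours is Strep-tagged protein from human cells, which can be eluted with desthiobiotin in active form, so use it in solution.

Incubate at 37°C, stop samples at intervals, treat them with uracil DNA glycosylase and then alkali, and run a denaturing gel. Plot background-corrected product/(product + remaining substrate) against time, checking that E56A and no-glycosylase samples show no product.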